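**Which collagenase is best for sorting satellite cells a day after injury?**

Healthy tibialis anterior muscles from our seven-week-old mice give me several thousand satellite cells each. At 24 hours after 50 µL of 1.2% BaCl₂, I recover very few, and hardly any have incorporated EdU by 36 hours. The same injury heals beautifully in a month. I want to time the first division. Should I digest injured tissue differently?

Drop to 10 µL of 1.2% BaCl₂ before changing enzymes. Your current volume kills most satellite cells and delays division, which could explain both observations. Survivors catch up later, hence the good healing.

Expect roughly half to disappear even with 10 µL. That recommendation has a small evidence base, so compare injured and uninjured counts at 18 and 48 hours. Stain sections for Pax7 too, since cells missing there cannot be blamed on digestion. Fix patchy injury by adjusting needle placement, and give cell numbers alongside EdU percentages.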